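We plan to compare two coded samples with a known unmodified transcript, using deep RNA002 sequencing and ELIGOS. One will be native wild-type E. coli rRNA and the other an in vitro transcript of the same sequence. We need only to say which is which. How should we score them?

You will be reading meaning into absent calls, which can mislead when a method overlooks some targets. Here m6A1618, the m5C sites and m4Cm1402 are normally missed, although m6A2030 is seen. That unexplained pattern varies between labs, so anyone claiming a particular loss must check that site in wild type.

Your question involves no particular site. Native RNA should give roughly thirty known-site calls and the transcript few or none, so several blind spots cannot reverse the ranking.

Use an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, count the calls around known sites, and label the sample with many calls as native.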